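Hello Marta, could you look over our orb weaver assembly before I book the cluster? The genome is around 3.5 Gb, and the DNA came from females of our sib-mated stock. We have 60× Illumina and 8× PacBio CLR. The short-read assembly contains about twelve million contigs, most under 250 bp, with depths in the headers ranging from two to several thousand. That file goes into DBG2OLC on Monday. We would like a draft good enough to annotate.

Depths in the thousands are what catch my eye. Those contigs are almost certainly collapsed repeats, and DBG2OLC would treat them as evidence that unrelated long reads overlap. Your tiniest and shallowest contigs add mostly noise.

Before Monday, draw a scatter plot of depth against length. Read the single-copy depth off the stripe formed by the longest contigs, ignoring the nominal 60×. Write a new file holding only contigs over 300 bp within that stripe, initially 50% to 150% of its midpoint.

Most of your twelve million will go, perhaps with over a third of the bases. The draft can nevertheless come out larger and less fragmented, because the long reads still contain what you removed.

Use reads of at least 1 kb with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`. Book a matching job for the original file, as the improvement is not established across species, and compare N50 and assembly size. Keep the winning contig set for consensus, polish with Illumina, and check BUSCO and read pairing before annotating.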